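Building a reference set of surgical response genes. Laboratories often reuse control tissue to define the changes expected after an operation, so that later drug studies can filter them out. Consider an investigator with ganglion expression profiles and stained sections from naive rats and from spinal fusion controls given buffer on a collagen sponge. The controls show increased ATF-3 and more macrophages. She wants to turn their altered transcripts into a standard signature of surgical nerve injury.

Such a signature requires animals operated on identically but left without an implant. A buffer-soaked sponge can alter transcripts and gather macrophages in ganglia that it probably does not touch. High ATF-3 cannot certify these changes as surgical, since the operation alone can induce as much with fewer macrophages.

At matched times, define the signature as surgery alone minus naive. List sponge minus surgery alone separately as the implant response, and check it against macrophage counts, as evidence across materials is lacking. Until then, label the list "surgery plus implant."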